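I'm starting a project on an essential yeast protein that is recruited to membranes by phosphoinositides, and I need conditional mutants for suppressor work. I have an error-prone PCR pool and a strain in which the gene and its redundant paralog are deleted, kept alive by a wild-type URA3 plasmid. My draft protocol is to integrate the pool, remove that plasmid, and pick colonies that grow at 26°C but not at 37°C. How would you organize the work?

The most important change is to add a 35°C plate. Some boi1 mutants fail there but grow at 37°C, possibly because heat raises PI(4,5)P2 enough to support a weak PH domain. Your draft would discard such mutants, and hotter plates might not find them. It is unknown how often other genes behave this way, so let your plates decide.

1. Put the pool on a centromeric plasmid, which gave BOI1 alleles when integration did not. Remove the covering plasmid on 5-FOA at 26°C.
2. Replica plate at 26°C, 35°C and 37°C, plus 33°C if you can. Measure the shelf temperatures and score after two days. Plan on many thousands of colonies.
3. Save everything that grows at 26°C and fails on any warmer plate, even if it grows on the hottest.
4. Spot dilutions beside the parent across the range.
5. Confirm wild-type rescue, sequence, and rebuild each mutation on the same plasmid type. Repeat the profile after any construct change.
6. Select suppressors at each allele's verified restrictive temperature. Include empty vector, because an incubator drifting upward could mimic suppression.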